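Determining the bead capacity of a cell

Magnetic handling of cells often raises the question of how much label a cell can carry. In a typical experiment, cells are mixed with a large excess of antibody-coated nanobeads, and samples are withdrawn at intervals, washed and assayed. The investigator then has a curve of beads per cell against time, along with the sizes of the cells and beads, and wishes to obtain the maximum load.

The customary treatment is to fit b(t) = A(1 − exp(−kt)) and take A as the capacity, but A may be only a half or a third of what the cells can hold. A flat curve shows merely that binding from that suspension has stopped. Beads may differ in the number and orientation of their antibodies, so that the few good binders run out while some 95% of the total remain free. Prolonging the incubation is then of little use. A plateau that rises with dose is a warning, since a full surface could not behave that way.

The remedy is to renew the beads until the cells accept no more.

1. Prepare parallel samples, each with a million cells in 100 µL of cold PBS containing BSA.
2. Add 70,000–200,000 beads per cell, converting to mass with the product's own count per microgram.
3. Hold at 4°C for 30 minutes, mixing gently every 10 minutes.
4. Centrifuge at 300 × g for 10 minutes and discard the supernatant.
5. Resuspend with fresh beads and repeat, so that the samples receive one to five rounds in total.
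6. Wash each finished sample twice and measure its iron against bead standards containing cells.
7. Report the load at which further rounds add nothing. Three rounds are a reasonable expectation.

Carry antigen-negative cells through every round, because nonspecific binding grows with exposure. Also include one uninterrupted incubation of equal total dose and time. This check matters because the evidence covers few bead products, and the proposed variation among beads has not been measured directly. Where fresh beads bring no increase, the first plateau is valid.

Geometry cannot replace these measurements. Close packing permits about 0.91 × 4R²/r² beads of radius r on a cell of radius R, but reasonable choices of radius and packing fraction move this ceiling severalfold.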